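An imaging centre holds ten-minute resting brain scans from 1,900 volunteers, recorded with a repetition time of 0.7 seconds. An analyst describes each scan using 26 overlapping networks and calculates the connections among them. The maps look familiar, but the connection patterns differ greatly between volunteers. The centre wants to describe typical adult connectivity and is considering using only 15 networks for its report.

**1. Is dropping to 15 networks likely to improve agreement?**

No. Broad networks contain subcomponents with different temporal behaviour. Forcing these into one time course is a likely source of spurious, person-specific edges, and a smaller model would merge even more.

**2. What should the analyst run instead?**

She should fit stochastic PROFUMO with 100 and 150 modes beside a coarse reference. These fits preserve broad networks while giving their subcomponents overlapping modes. For each fit, she should calculate partial correlations with a Tikhonov parameter of 0.01, take z = atanh(r), and correlate volunteers' upper triangles. In a cohort this large, she can expect sparser matrices and much closer agreement.

**3. What must she verify before trusting the improvement?**

She must first count the usable group and subject modes. Classic PROFUMO may retain only around 40, and even the stochastic version may need modest, uniform smoothing and no subject-level SVD reduction. How much agreement comes from the group prior is unsettled, so she should re-extract time courses without it and confirm that half-scans still identify their owners.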